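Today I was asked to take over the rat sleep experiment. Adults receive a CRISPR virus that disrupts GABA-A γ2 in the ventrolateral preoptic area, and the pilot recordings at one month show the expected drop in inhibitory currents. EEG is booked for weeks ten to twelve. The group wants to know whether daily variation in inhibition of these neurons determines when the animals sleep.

Preoptic lesions disrupt sleep, so I need proof that these cells last. Adult γ2 loss can resemble simple disinhibition at four weeks and kill by eight to twelve. That evidence comes from another nucleus in mice, so I will check cleaved caspase-3 and reporter-independent neuron counts at four, eight and twelve weeks, alongside vector controls. Cell loss would confound the late EEG.

For the timing question, I will replace γ2 in adults with a constantly expressed, guide-resistant copy, then confirm steady, near-normal protein and survival through the last recording.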